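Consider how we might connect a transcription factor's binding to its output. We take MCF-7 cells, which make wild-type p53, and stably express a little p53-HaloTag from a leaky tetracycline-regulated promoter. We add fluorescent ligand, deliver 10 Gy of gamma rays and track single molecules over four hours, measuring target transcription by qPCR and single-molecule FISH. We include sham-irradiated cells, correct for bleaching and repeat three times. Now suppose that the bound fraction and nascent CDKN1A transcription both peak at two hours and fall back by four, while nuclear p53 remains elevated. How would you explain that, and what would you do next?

Let's put abundance and activity side by side. After 10 Gy, p53 accumulates over a couple of hours, while its modifications can turn over in minutes and its DNA binding lasts seconds. Nascent transcripts clear from a gene as short as CDKN1A within minutes. Binding and transcription therefore have ample time to fall while the protein remains.

Could the tag mislead us? The fusion is a minor addition to native p53, can form mixed tetramers with it, and is compared with itself over time. To create this pattern, it would need its own transient binding response that happened to match transcription driven mostly by untagged protein. That is unlikely, and comparing p53 accumulation and CDKN1A induction with parental cells would settle it.

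Could binding sites simply fill up? With very roughly 100,000 p53 molecules and thousands of strong sites, extra protein could lower the bound fraction without lowering occupancy. But we would need a substantial further rise in p53 between two and four hours, and saturation would hold transcription at a plateau. Our nascent signal falls. That independent readout also argues against the decline being merely the ageing of an initially labelled pool.

Our best explanation is that damage transiently makes p53 better at engaging chromatin, so output follows its activity as well as its amount. C-terminal acetylation, later reversed as damage signalling is damped, is a good candidate, although the timing alone does not prove it. Next we should measure residence times to distinguish longer binding from more frequent binding, and follow K382 acetylation and native p53 occupancy at CDKN1A over the same hours. We can then raise p53 with nutlin as a comparison without irradiation, and test acetylation-blocking and acetylation-mimicking mutants at matched levels in p53-knockout cells. If acetylation is responsible, blocking it should blunt both peaks despite abundant protein.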